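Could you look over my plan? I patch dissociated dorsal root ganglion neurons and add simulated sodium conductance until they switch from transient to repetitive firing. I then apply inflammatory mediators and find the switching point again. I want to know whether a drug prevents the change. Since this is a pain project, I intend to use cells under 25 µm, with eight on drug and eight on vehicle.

Small neurons already sit near their switching point, so mediators barely lower it, whereas in medium–large neurons it falls by roughly half. Your plan could miss even complete protection. Unless the drug's target is confined to small cells, record transiently firing neurons above 30 µm. In each condition, reset to −65 mV, find rheobase afresh, and determine the least conductance per picofarad giving more than three spikes at rheobase. Compare absolute before-minus-during differences, keeping zeros, which would break log ratios. The evidence is limited, so set group sizes from a vehicle pilot.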